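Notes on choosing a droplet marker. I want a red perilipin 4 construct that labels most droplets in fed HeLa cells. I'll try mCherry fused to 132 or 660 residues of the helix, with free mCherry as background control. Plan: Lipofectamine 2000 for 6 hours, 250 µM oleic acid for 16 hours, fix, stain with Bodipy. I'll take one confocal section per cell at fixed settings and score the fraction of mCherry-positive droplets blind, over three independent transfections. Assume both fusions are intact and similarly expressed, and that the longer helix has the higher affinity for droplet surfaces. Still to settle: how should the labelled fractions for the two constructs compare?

The 660-residue fusion should label a larger fraction of droplets than the 132-residue fusion. At similar expression, its higher affinity puts more mCherry on each droplet surface and leaves less in the cytosol. Both effects improve contrast, so more droplets will score above the free mCherry background. This fits how the helix binds, with many weak contacts adding up along its length.

Could both constructs saturate the score and hide the difference? That would require even the short helix to coat nearly every droplet detectably. It seems unlikely for a weakly hydrophobic helix competing with endogenous proteins for the large surface produced by overnight oleate feeding. Taking one section will miss some droplets, but it samples both groups in the same way, and I am scoring a fraction of those visible.

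I can't derive exact percentages from the affinity ranking, so the three transfections will supply those. The expected order is 660 residues, then 132 residues, then free mCherry, making the 660-residue construct my choice of marker.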